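Anyone counting tumour cells in blood might assume that a cell bearing CD45 is a white cell and can be discarded. Yet some tumour cells display it, probably after acquiring it from leukocyte vesicles. They are assigned to the wrong population, and the tumour count falls short.

A microbiologist might equally assume that Staphylococcus aureus recovered from a mouse is the strain administered, provided that its sequence type matches. But typing reads only seven genes, and bacteria already living in the animal can match too. In both fields, a trusted badge has a second wearer.

**Exercise**

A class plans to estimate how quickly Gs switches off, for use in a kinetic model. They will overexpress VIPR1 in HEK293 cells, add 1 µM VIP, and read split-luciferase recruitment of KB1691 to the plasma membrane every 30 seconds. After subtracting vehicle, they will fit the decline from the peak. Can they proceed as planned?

**Solution**

The plan assigns a whole signal to one source on the strength of one identifier. If a second source shares it, the first inherits both its size and its behaviour.

KB1691 recruitment matches CD45 or the sequence type. Gs matches the white cells or administered strain, and Gq/11, also activated by VIPR1, is the second wearer. Its contribution is known to be fast and transient, so its disappearance would be mistaken for rapid Gs shutoff. Cells and colonies can be re-examined individually, but a well's light is pooled, so this contribution has to be blocked.

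The class should revise the plan, since KB1691, like Nb37, reports Gq/11-dependent activity as well as Gs. They should incubate cells with the Gq/11 inhibitor YM-254890 at 1 µM for 30 minutes, retain it throughout the read, and run matched DMSO wells. After correcting each set against its own baseline and vehicle, they should fit only the inhibitor-treated curve.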